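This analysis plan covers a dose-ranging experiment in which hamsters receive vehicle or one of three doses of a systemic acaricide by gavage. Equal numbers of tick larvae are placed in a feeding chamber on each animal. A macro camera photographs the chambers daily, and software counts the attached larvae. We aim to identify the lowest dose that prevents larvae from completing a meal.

Doses will be judged by replete larvae collected twice daily from a moat beneath each hamster until feeding ends. Photographs miss hidden feeders and include dead larvae, while newly visible larvae cancel departures, so differences between images could make an inadequate dose appear fully protective.

For each dose, efficacy will equal 100 × (C − T) / C, using mean replete counts per vehicle (C) and dosed (T) hamster. Nymph counts about eight weeks later will be analyzed identically. We will report how many hamsters yielded survivors, because one failed gavage could explain them all.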